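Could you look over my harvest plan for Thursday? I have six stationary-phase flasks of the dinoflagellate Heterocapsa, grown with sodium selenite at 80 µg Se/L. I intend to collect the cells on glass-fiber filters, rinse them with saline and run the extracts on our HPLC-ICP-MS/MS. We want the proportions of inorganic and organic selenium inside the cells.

Switch to centrifugation and put phosphate in every wash. Saline can leave selenite attached to the cells, inflating your inorganic fraction, and phosphate probably displaces it. Filters can leave severalfold more selenite even with phosphate.

1. Chill 0.6 M NaCl containing 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. Leave out calcium and magnesium to avoid precipitates.
2. Harvest at 5,700 × g for 20 minutes at 4 °C.
3. Resuspend in the wash, spin at 3,800 × g for 10 minutes at 4 °C, and discard the liquid. Do this three times.
4. Freeze immediately in liquid nitrogen.

These conditions have had little testing across species, so first split a pooled culture among one, two and three washes, with and without phosphate. Compare extracts per cell, since a clean rinse cannot reveal what stays attached. If selenite is still dropping, try a fourth wash. If organic peaks drop too, adjust salinity or spin force. Check the remaining peak by standard addition and report it as putative, wash-resistant selenite.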